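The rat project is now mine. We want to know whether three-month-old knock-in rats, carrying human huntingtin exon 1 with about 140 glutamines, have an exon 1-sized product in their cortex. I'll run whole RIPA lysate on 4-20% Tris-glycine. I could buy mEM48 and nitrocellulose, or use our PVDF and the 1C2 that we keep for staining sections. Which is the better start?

I'd be moving a reagent between assays and then trusting it to say whether something rare exists. Recognition depends on how a target is presented as well as on its sequence, so a blank after such a move may reflect only the method.

In knock-in mice, 1C2 stains sections yet can miss this fragment on direct blots, perhaps because of how it folds. PVDF can lose the fragment too. For rats that's only a suspicion, and even the mouse results vary by laboratory. Still, my target is essentially the same, and I could wrongly report a species difference.

I'll start with nitrocellulose and mEM48 at 1:50, which in mice shows both soluble fragment and aggregates. Mouse work puts the band near 50 kDa on my gel, even from alleles encoding longer proteins, but near 100 kDa on Tris-acetate. I'll therefore place it using a repeat-matched exon 1 transgenic mouse lysate, with wild-type rat as the negative. Replicate strips covering both antibodies and both membranes should show whether either choice matters in rats.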